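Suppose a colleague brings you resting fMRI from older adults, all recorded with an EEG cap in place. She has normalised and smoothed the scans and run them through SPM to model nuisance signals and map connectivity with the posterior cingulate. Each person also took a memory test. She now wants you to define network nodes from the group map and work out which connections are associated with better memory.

Rush this, and you may hand her a network with a node missing, then conclude that the missing area has nothing to do with memory. Why? EEG equipment can cast a dark patch on the images, probably where the cables run. SPM wants a voxel to exceed eighty percent of the global mean in every volume, and at group level it wants that voxel in every person. So one dark patch in one head can delete your node. Averaging the existing contrast images over an atlas region won't rescue it, because those values were never estimated.

Here is the habit that matters most. Open the masks before you pick nodes. Put the group mask and everyone's own mask on the anatomy, and work out what fraction of each expected region survives. Then open the mean functional images. Do shadows line up with the holes and the cables? If brightness and coverage are fine, carry on.

If you find discarded cortex that still has signal, take each person's normalised, smoothed mean and call it M. Average those across people to get G. Divide G by M, voxel by voxel, keeping clear of denominators near zero. Multiply each of that person's smoothed volumes by the result. Now rerun the individual and group models, and look at the masks again. You have only brought people to the average, so a shadow they all share will stay. For leftover holes, lower the intensity threshold and give SPM an explicit brain mask.

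This repair hasn't been widely tested, so check it yourself. Regress connectivity on regional attenuation, one minus M over G. A slope warns you that the artefact may still matter, and a flat line in a small sample proves little. Remember, too, that you multiplied the noise. If she asks about hemispheres, compare their temporal signal-to-noise first, then directly test matching regions with equal coverage. Mark anything unrecoverable as not assessable. Only then bring in the memory scores.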